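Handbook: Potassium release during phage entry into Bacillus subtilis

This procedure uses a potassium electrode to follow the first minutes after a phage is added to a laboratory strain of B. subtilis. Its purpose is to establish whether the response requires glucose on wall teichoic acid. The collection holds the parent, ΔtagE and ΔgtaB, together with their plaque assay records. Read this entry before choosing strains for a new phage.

Use the transferase deletion, ΔtagE, as your candidate negative control, and confirm it at the electrode.

1. Record ΔgtaB as a possible responder. TagE attaches the glucose, whereas GtaB supplies UDP-glucose, and a supply block can leave some receptor. In E. coli exposed to colicin N, the supply mutant ΔgalU releases potassium almost normally, although the transferase mutant ΔwaaG does not respond. That need not hold in Bacillus, so test both deletions.
2. Pilot all strains at the working dose and duration, whatever the plaque records say. Assays that depend on growth can exaggerate or conceal differences in early efflux.
3. Run an untreated suspension of each strain, because drift can resemble release.
4. Zero at addition, subtract that drift, and divide the initial slope by the parent's corrected slope, so that strains share one scale.
5. Approve a negative only if it matches its untreated control across at least three independent runs.
6. If ΔgtaB responds while ΔtagE does not, analyse its teichoic acid, since leftover glucose could explain the response.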